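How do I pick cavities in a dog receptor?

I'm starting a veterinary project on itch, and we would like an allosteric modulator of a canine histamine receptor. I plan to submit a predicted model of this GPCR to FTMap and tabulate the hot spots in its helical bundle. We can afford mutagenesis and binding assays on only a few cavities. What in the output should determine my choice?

FTMap's counts come from placing small organic probes over a rigid protein, clustering their favorable positions, and counting the clusters that coincide. In soluble proteins, 16 at one hot spot signals druggability. Inside GPCRs, a sizeable minority of real allosteric pockets score less, sometimes around ten, so that cutoff could cost you a good site.

Choose by position within your own structure:

1. Submit the seven-helix domain to both FTMap and FTSite.
2. Keep any pocket containing FTMap hot spot 0, 1 or 2, or matching one of FTSite's top three sites.
3. In every pocket, add the counts of hot spots with centers under 5 Å apart, rerank, and include new top-three entries. This helps with some known sites but is unproven for discovery.
4. Set aside the histamine site and lipid sites, even if they come first.

Ranking's record comes mostly from crystal structures solved with a modulator bound, so don't count on equal success with a predicted canine model. Spend your assays on the shortlisted interior cavities, including those below 16, and on any other allosteric candidate that reaches 16.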